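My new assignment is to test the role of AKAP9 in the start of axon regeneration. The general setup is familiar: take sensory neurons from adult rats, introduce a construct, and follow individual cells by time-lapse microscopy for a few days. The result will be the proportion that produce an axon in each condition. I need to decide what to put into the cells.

These recordings capture the end of a slow sequence. Dissociation scatters the Golgi, which regroups over about a day and gathers AKAP9 and then γ-tubulin. Axons usually follow at 24–30 hours. To call a cell a failure, I have to watch it alive well beyond that point.

This rules out my first thought, the fragment that displaces AKAP9 from the Golgi. Neurons tolerate it for day-one staining or a quick EB3 movie near 36 hours, but longer expression costs too much viability and would exaggerate the block. Its exact window is poorly documented, so I should track survival whenever I use it.

For the long movies I want Cas9, an AKAP9 guide and a BFP marker, delivered with membrane GFP before plating. That is fast enough, with lower protein expected by 48 hours, which I will verify by staining. Filming through hour 64, I will divide initiators by viable, initially axonless marked cells in each animal, and check that survival matches non-targeting controls. Since knockout affects the whole cell, any claim about the Golgi pool will also need short fragment experiments.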